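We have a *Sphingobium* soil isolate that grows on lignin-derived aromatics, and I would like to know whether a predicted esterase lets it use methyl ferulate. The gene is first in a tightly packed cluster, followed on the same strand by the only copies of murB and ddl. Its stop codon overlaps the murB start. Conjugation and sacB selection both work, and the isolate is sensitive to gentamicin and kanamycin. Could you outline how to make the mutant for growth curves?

The important detail is that your esterase gene leads into murB and ddl, which the cell needs to make peptidoglycan. An ordinary in-frame deletion preserves translational coupling, but it may also discard an internal promoter or shorten the transcript's life. If wall synthesis fails, you will recover only wild type and may wrongly decide that the esterase is essential.

1. Look for disruptions of this locus in related sphingomonads. If in-frame deletion has failed there, begin with a cassette replacement. If you find no precedent, build both alleles at once from the same arms, using a kanamycin-resistant backbone.
2. For the replacement, put aacC1 in place of the coding region, reading toward murB. It must bring its own promoter and have no terminator behind it, so that transcription can continue into the wall genes. An omega interposon would block that transcription.
3. In both designs, stop the deletion short of murB's ribosome-binding site, which probably lies within the esterase gene. Preserve the overlap too.
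4. Plate cassette integrants on sucrose with gentamicin to remove revertants. Plate the unmarked version on sucrose alone.
5. Use PCR to establish that the backbone and every full-length esterase copy have gone, since unresolved integrants are resistant as well.
6. Measure murB and ddl transcripts by RT-qPCR alongside the parent. Choose the unmarked mutant if it appears and expresses them normally. Otherwise, use the replacement and leave its cassette in, because survival may depend on that promoter.
7. Include a strain with only the esterase restored in trans in your growth curves. Poor growth on methyl ferulate counts as evidence only if this reverses it.

If neither allele appears, express murB and ddl elsewhere and try again.

Support for this design comes from a single locus in *Pseudomonas*, and rescue by the cassette promoter is only a proposed explanation. Building both versions lets you find out what your isolate tolerates.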